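In doxycycline-inducible knockdown mice, it is unsafe to credit recovery after drug withdrawal to the returning protein. Frataxin knockdown mice can regain weight and improve in motor performance while brain frataxin is only about a quarter of normal and heart and muscle recover little or none. Withdrawal changes both knockdown and drug exposure, and continued-knockdown and doxycycline-treated wild-type controls cannot separate the two.

Measure the protein and restore it independently. Recovery while doxycycline continues shows that restoring the protein is enough.

1. Feed knockdown and wild-type mice doxycycline chow, starting with 200 ppm for nine weeks, and keep uninduced controls. Balance groups on weight and rotarod performance.
2. Withdraw the drug from one group of each genotype for nine weeks.
3. Keep the other induced mice on doxycycline and, at week 10, give an shRNA-resistant transgene, vehicle or empty vector.
4. Weigh weekly and test rotarod performance every four weeks.
5. Blot cerebellum, cortex, heart, muscle and liver, and compare protein and function between transgene and withdrawal groups.

Avoid intravenous AAV8-frataxin at 3 × 10^14 vg/kg, which restores brain levels but overloads the heart with frataxin and kills these mice. That dose partly restores some cerebellar synaptic markers despite continued doxycycline, on limited blot evidence. The vector gives no clear overall functional benefit across doses, though toxicity and baseline differences confound that observation. Start at 0.5–1 × 10^14 vg/kg, which causes no clear harm. Check tissue expression, then try titrating toward normal levels; a dose that safely normalizes brain frataxin is not established.

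Tetracyclines inhibit mitochondrial translation, so one possible explanation is that withdrawal removes a stress that selectively harms deficient animals. Alternatively, modest frataxin recovery in critical cells, or its substantial return in liver, may suffice, while the vector misses those cells or causes offsetting harm. A failed transgene rescue therefore does not establish that doxycycline is responsible.

Results differ between labs, so check your own model by blotting each affected tissue when function first improves, alongside continued-knockdown and wild-type mice. This shows whether function recovers ahead of the protein, but attribution still needs the transgene test.

This pattern applies to adult FRDAkd mice with body-wide knockdown on 200 ppm chow, a dose that does not produce the syndrome in wild-type mice. Other targets, other doxycycline doses, and earlier or brain-targeted rescue are untested, so treat the drug's contribution there as an open question.

By default, measure the protein in each relevant tissue, restore it while doxycycline continues, and use withdrawal as a comparison.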